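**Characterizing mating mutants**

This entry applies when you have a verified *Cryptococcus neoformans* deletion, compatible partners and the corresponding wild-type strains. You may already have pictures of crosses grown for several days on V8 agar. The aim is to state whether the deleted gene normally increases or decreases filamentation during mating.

1. **Withhold judgment on old spots.** Repressor mutants can start early and end with weak fringes, which invites the opposite conclusion.
2. **Pilot dilutions of a 1:1 mixture, matching counts between strains.** You need separated cells and a wild type that still filaments.
3. **Tilt the suspension along thin V8 agar on slides.** This creates a sparse interior. Spread parents singly too, since derepressed strains may filament alone.
4. **Hold at 26°C with equal moisture and light.** Both can affect mating.
5. **Above all, look at 8–9 hours, then at 18 and 44.** A head start is clearest while wild type is nearly bare.
6. **Score filaments per cell in interior fields of like density at 100–200×.** Log edges separately, because their advantage can fade.
7. **Read onset and abundance together.** Sooner and more indicates a repressing gene, while later and fewer supports a promoting one.
8. **Verify with overexpression, which should act oppositely.** Evidence for misleading fringes is limited and varies between laboratories, so check it in your background.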